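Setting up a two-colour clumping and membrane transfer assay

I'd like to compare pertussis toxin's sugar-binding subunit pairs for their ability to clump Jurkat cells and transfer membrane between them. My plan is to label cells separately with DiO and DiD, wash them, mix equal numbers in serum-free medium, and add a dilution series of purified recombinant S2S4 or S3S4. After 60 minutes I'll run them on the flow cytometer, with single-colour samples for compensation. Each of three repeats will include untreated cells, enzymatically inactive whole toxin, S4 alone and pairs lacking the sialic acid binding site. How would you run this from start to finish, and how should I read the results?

Let's start with what a cytometer assumes, which is one cell per event. We are deliberately making clumps, so could they masquerade as transfer? A mixed clump should be bright in both colours with a wider pulse, whereas a recipient should be singlet-sized, bright in one and faint in the other. Those are separable, although large clumps may break up or be missed.

Agglutination also needs multivalent binding, and an isolated pair has fewer sites than whole toxin. We may therefore need higher concentrations, which the dilution series addresses, and an absence of clumping would not prove an absence of binding.

We can run it as planned. We label with roughly 5 µM dye for 15 minutes at 37°C, wash thoroughly, mix equally and incubate with matched molar dilutions for 60 minutes at 37°C. We then check an aliquot microscopically, chill, pipette uniformly and acquire without filtering. After compensation, we score bright-bright events before singlet gating as clumping, and viable bright-faint singlets as transfer, remembering that same-colour clumps go uncounted. Whole inactive toxin should raise both scores, while S4 should stay near untreated cells. We compare the pairs by their dose-response curves, and loss of activity in the site-deficient versions indicates dependence on sialic acid binding.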